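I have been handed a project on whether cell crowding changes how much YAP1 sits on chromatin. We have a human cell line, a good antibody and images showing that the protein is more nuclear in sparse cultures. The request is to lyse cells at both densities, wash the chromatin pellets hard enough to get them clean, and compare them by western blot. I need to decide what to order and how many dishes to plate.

If I only needed nuclear versus cytoplasmic YAP1, ordinary fractionation checked against staining would do. But YAP1 holds on to chromatin indirectly, so hard washing could strip it and flatten the density difference. Histones would stay put and give me no warning.

I should therefore crosslink the intact cells with DSP, which I can cleave later. I'll rinse off the medium, add fresh 1 mM DSP in PBS for 30 minutes at room temperature, and quench with about 30 mM Tris pH 8.0 for 15 minutes. Then I'll lyse in detergent buffer with 6 M guanidine hydrochloride, which should remove most background protein while the trapped YAP1 stays. After spinning at 15,000 × g for 10 minutes, I'll rinse the pellet five times with PBS. Only then does DTT go in, with LDS buffer, sonication and 10 minutes at 70°C.

Labs disagree about how much washes out, and nobody knows why, so I need extra dishes without DSP. I'll also confirm actin depletion and compare the trend with matched immunofluorescence.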